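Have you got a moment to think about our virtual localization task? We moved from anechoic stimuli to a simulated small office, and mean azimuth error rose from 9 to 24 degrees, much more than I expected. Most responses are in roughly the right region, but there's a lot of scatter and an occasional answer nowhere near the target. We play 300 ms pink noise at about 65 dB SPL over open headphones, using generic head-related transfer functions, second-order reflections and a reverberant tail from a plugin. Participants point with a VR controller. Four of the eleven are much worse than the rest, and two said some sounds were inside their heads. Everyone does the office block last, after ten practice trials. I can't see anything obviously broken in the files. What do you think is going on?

My best bet is that the reverberation is too strong relative to the direct sound, and that this particularly hurts listeners who fit the generic HRTFs poorly. A real small office usually costs little azimuth accuracy, so 24 degrees deserves investigating.

First plot response against target for each person in both conditions. Count front-back reversals separately, fold them into the correct hemifield and compare median errors. Just one trial in ten missing by 150 degrees would explain nearly your whole increase. Then work through these causes:

1. The room rendering may be weakening the direction cues, especially if scatter remains after folding. Pass a click through the whole chain and check that the direct sound matches your anechoic version, each reflection has its own direction, and the tail starts after the direct sound and differs between the ears. Try a reverberation time near 0.4 s and a direct-to-reverberant ratio of 0 to +5 dB for a source at 1 m. If the plugin is on a send, make it fully wet so that no unspatialized sound leaks through.

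2. Poor HRTF fit would explain the reversals and sounds inside the head, particularly if the same four were also worst anechoically. Let listeners choose among several sets, equalize the headphones and use head tracking, although 300 ms allows little benefit from movement.

3. Fatigue or unfamiliarity is confounded with the room. Errors growing through the block suggest fatigue, while shrinking errors suggest learning. Counterbalance the order, add breaks and give about 50 practice trials per condition, plus a few visible targets to check pointing.

The quickest test is to bring back two poor and two good listeners for shuffled blocks of direct sound alone, direct plus reflections, and the full room, about 60 trials each. Keep the direct level fixed and the onset ramps around 5 ms, since localization in rooms relies on onsets. If errors jump at one stage and adjusting it doesn't help, substitute measured binaural office responses.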